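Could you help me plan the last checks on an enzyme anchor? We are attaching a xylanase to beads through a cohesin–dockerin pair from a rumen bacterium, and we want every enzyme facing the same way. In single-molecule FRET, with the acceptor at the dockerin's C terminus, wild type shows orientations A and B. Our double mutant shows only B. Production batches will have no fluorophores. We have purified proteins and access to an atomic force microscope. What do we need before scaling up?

The essential check is to measure the mutant, labeled and unlabeled, on the force microscope. So far you have tested mutation and dye together. A terminal dye can crowd A while sparing B, so that a modest mutation pushes A below detection. Wild type can still show both peaks, and A could still be the majority on your beads.

1. Model the dyes in both orientations. Identify alternative sites away from both interfaces and your substitutions.

2. Build pulling constructs with site-specific tethers and a known marker domain on each partner. Accept only traces in which both markers unfold. Confirm that A and B differ mechanically, since otherwise you will need another dye-free readout.

3. Assign orientations from entire traces. Final rupture force alone can mislead, because a strong complex may break at low force after a stabilizing domain unfolds. Fractions should stay steady across pulling speeds, and mutations against A and B should move them in opposite directions.

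4. Compare unlabeled wild type with your FRET histogram. If FRET underrepresents A, expect it to flatter any mutation against A.

5. Pull labeled and unlabeled mutant under identical conditions, ideally beside both versions of wild type. Give the mutant pair priority, because the dye's effect on wild type need not predict its effect on the mutant.

6. Turn each A fraction into odds, f/(1−f). Divide labeled by unlabeled odds for the dye bias. Divide unlabeled mutant by unlabeled wild-type odds for what your substitutions achieve.

7. Base the scale-up on the unlabeled mutant's fraction. Repeat FRET with a relocated dye as a cross-check.

Your beads will incubate much longer than a tip touches a surface, so vary the contact time too. Brief contacts may favor whichever orientation forms faster. Until these measurements are in, list A as unresolved, between almost absent and almost unchanged.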